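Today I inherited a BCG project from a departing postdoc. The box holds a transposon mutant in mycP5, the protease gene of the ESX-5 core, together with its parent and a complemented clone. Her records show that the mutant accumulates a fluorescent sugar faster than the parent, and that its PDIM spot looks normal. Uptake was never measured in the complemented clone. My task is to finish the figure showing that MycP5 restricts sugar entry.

Mutants like this usually reach a freezer because something let them survive losing an essential gene. An already porous outer membrane would do that, and could explain the sugar too. Her PDIM spot eliminates just one route to porosity.

So my first experiment is ampicillin discs on all three clones, with three plates each. I'll mix one volume of OD600 1.0 culture with nine of 0.5% agar at 37°C, layer 10 ml onto 7H10, and apply 200 µg ampicillin with 25 µg clavulanic acid per disc. Those amounts come from M. marinum, so a PDIM-negative control must show that they discriminate in BCG. I'll measure inhibition areas at confluence.

The complemented clone matters most. If it shares the mutant's hypersensitivity although PE_PGRS export is back, the background is probably responsible. Hypersensitivity in the mutant alone would implicate mycP5. If neither is hypersensitive, I should verify that the insertion really inactivates the gene.

Evidence for leakiness despite PDIM is sparse, so I'll check borderline zones by ethidium bromide uptake. The figure can claim only what complementation reverses.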